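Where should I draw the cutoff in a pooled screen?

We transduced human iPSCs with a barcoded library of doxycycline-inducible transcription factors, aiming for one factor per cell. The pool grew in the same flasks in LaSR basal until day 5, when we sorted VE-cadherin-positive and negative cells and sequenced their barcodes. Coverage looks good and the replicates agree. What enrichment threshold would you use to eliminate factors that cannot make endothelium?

Your cells stayed in the same flasks and the same medium throughout, so every barcode was judged under one condition. No threshold can recover a factor that needed another. SOX17 can look nearly dead without passaging yet turn close to half the cells VE-cadherin-positive after sparse replating. ETV2 can go from converting a minority in LaSR to almost all cells in plain DMEM/F12.

Divide the library into six arms, using LaSR basal, mTeSR and plain DMEM/F12, each with and without a day 2 passage. For that passage, use Accutase and plate about 18,000 cells/cm² on laminin-511 fragment with 5 µM Y-27632, maintaining doxycycline. Match growth factors across arms, include uninduced controls and use enough flasks to preserve coverage.

Calculate positive-versus-negative enrichment within each arm, and advance anything reproducibly enriched in any arm. Sequence unsorted cells too, because passaging may select among them.

Support for replating comes mostly from a single SOX17 line, so verify hits individually in a second background. Before eliminating a factor, confirm its expression and vary density and induction length.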